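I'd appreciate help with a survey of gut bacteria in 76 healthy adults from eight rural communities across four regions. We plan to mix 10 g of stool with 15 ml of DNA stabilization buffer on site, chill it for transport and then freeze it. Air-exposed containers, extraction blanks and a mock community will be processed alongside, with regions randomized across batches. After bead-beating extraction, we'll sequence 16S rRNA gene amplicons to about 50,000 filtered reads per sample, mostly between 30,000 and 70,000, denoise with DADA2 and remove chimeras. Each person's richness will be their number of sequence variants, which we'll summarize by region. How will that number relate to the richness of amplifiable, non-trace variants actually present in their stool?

The count should closely track each person's richness of amplifiable, non-trace variants. Even at 30,000 reads, a variant making up 0.1% of the amplicons yields about 30 reads, which is ample for detection. Dropout becomes substantial at roughly 0.01% and below, so your spread in depth mainly affects the trace tail, and subsampling to a common depth will even that out. DADA2 and chimera removal eliminate most artificial variants, while stool contains so much bacterial DNA that reagent contamination contributes very little. Stabilization and chilling preserve the DNA, bead-beating recovers it from tough cells, and randomization keeps batch effects from lining up with region. You can summarize the counts by region as planned.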